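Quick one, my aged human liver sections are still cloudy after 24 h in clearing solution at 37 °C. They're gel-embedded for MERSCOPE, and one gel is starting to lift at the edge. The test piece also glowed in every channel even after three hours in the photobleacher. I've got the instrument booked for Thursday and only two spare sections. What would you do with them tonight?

Tonight I'd put them in fresh clearing solution with fresh proteinase K (usually 50 µL per 5 mL) and leave the spares untouched. Aged liver often needs several days. Give the intact gels a night at 47 °C if your protocol version allows it, staying under 24 hours before returning to 37 °C. Keep the lifting gel at 37 °C, sealed and without rocking, and pipette away from its edge. It's probably usable if the gel over the tissue stays flat.

The glow is most likely lipofuscin, which clearing won't reliably remove. Bleach the test piece overnight, covered with liquid and sealed against evaporation, then compare it at identical exposures tomorrow. Do all bleaching before adding fluorescent stains or readout reagents.

If both improve, continue clearing with daily changes and bleach the rest the same way. If the cloudiness hasn't budged, start one spare with Vizgen's digestion step for resistant tissue, longer bleaching and fresh APS for the gel. Count backward first, because any outstanding probe hybridization takes 36 to 48 hours.

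Decide on Wednesday. Scattered bright granules can often be masked, but if the tissue is still opaque or glows throughout, move the booking and save the imaging kit.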